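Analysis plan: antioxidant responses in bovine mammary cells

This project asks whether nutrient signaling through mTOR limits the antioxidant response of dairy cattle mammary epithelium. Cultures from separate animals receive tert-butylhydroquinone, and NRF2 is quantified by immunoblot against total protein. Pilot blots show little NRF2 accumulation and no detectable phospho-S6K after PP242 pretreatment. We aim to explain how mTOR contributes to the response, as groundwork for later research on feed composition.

We will first determine whether Torin1 reproduces the PP242 effect at matched mTOR inhibition. As a chemically distinct active-site inhibitor, it tests the attribution in a way that repeating the pilot cannot. In HEK293T cells, PP242 can suppress NRF2 induction that persists under Torin1, rapamycin and starvation. Neither phospho-S6K loss nor NRF2's brief lifetime therefore establishes dependence on mTORC1. This precedent rests on little data, no alternative target is known, and other laboratories' findings vary, so it must be checked in bovine cells.

Design. Each animal's cells will receive vehicle, PP242, Torin1, rapamycin, or medium lacking serum and amino acids, each with and without four hours of activator. Starting doses will be 250 nM Torin1 and 20–100 nM rapamycin. Rapamycin is supporting evidence only, as it spares acute mTORC2 activity and much 4E-BP1 phosphorylation. Oxygen will be uniform because low oxygen can blunt electrophile responses.

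Dose matching. PP242 and Torin1 will be titrated to equivalent reductions in phospho-S6K and phospho-4E-BP1. Any mTORC2 claim will also require phospho-AKT Ser473.

Outcome. Induction equals normalized NRF2 with activator minus normalized NRF2 without it. We will test each treatment's induction directly against vehicle's, paired by animal, and give confidence intervals.

Interpretation. A block unique to PP242 will be reported as probably off-target. A block shared with Torin1 will prompt genetic confirmation. If only the PP242 data are usable, we will state that its effect may be independent of mTOR. Conclusions will not extend to prolonged inhibition.

Mechanism. Only afterward will we apply 10 μM MG-132 for three to four hours, with and without inhibitor. Preserved accumulation will count against reduced synthesis. Diminished accumulation will not be taken to identify the responsible target.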